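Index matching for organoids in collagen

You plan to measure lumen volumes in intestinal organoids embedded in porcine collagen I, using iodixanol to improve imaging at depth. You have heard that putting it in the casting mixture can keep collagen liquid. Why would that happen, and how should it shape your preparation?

Iodixanol itself is responsible, and removing it by dialysis restores gelling. It probably obstructs fibril assembly, perhaps by disturbing water-mediated hydrogen bonds or binding weakly to collagen. Just 3% prevents the half-hour set at 37°C in cell-free bovine collagen I at 4 mg/mL in neutral PBS. Treat porcine collagen as susceptible too.

1. Neutralize collagen on ice at 1x salt and add organoids without iodixanol, because matching their index takes roughly seven times that blocking concentration.
2. Cast 1 mm layers, including spares, and warm for 30–60 minutes until set. Thin layers shorten the soak.
3. Cover a spare with isotonic medium containing about 22% w/v iodixanol, adjusted to an index of 1.37–1.375. Renew it two or three times, since the gel dilutes it, and allow approximately an hour.
4. Tilt it alongside an untreated gel throughout the intended imaging period, because soaking might alter formed fibrils. Then check cell viability and spreading.
5. Once the spare passes, soak the experimental gels and leave iodixanol in their bath so that it cannot wash out.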